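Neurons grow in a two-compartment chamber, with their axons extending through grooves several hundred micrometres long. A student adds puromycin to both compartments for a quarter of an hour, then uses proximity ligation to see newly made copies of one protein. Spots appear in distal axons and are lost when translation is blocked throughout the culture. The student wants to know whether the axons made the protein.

**Do distance, timing and the inhibitor settle it?**

No. Fast transport can span the grooves during the pulse, and blocking all translation removes imported signal too.

**Which experiment would?**

Supply puromycin exclusively to axons, keeping their fluid volume lower, and fix immediately. Signal above inhibitor-pretreated axons, with unlabelled cell bodies, supports local synthesis.

**How is the opposite direction checked?**

Pulse only the cell bodies of sister chambers identically, then count axonal spots above background. This crossover is poorly characterised, so measure it for every target. Axon-only signal exceeding it strengthens the conclusion.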